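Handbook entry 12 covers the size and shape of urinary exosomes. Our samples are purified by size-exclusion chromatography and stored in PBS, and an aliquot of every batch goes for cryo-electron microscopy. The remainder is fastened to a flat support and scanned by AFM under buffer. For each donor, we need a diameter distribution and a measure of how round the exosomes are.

The usual instinct is to avoid polycations and use EDC/NHS on thiol-coated gold. However, a mixed carboxyl/methyl monolayer can capture fewer exosomes, flatten them and roughly halve their volume-equivalent diameter. Rupture or selective capture may be responsible, and volume correction repairs neither.

1. Coat freshly cleaved mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, because this surface tends to hold more exosomes and keep them taller. Allow 30 minutes each and rinse with PBS after both.
2. Add 15 µL of sample for 30 minutes and rinse. Exclude Tris, whose amines compete for attachment.
3. Image under PBS within a day, tapping with a cantilever near 0.1 N/m to limit compression.
4. Measure height H and tip-corrected diameter D for about 100 particles. Calculate (D²H)^(1/3) to allow for flattening.
5. Plot H/D against that size, because round fragments can flatter the mean. Report shape as immobilized.
6. Compare with the electron micrographs, since evidence for this surface preference is limited. If coverage is sparse and large exosomes are missing, try another surface.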